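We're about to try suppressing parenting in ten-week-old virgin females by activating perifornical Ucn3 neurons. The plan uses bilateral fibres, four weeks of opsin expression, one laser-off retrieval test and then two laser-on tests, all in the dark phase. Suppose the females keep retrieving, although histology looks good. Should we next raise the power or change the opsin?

Before changing either, consider that your subjects rehearse the task before you interfere with it. Rehearsal can make a behaviour harder to disrupt, so a working manipulation appears weak. Your opening test provides that rehearsal, and you could end up blaming perfectly good equipment.

In this circuit, even one unstimulated first encounter can establish parenting that stimulation no longer overrides. Learning is the probable reason, though the evidence comes from few animals.

Try fresh, pup-naive females at the same light settings, or better still, change the order now. Habituate them to the tether without pups, then run ON, OFF, ON a day apart, alongside identically illuminated fluorophore controls. Give two pups for five minutes, stopping immediately at any bite. Test the group-by-session interaction, and expect the deficit mainly in the second ON session.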